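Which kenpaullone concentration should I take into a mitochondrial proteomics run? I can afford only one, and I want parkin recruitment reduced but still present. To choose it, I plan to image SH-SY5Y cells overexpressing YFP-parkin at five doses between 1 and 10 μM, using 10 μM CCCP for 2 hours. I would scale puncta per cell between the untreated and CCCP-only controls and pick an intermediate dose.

That curve could steer you to the wrong dose. Even with excellent controls, punctum number in this system can stay nearly level through partial inhibition that intensity and area pick up. The likeliest reason is that a cell's few large puncta dwindle but remain countable.

Build two other curves from the same images, keeping large clusters in the masks: summed punctum area per cell, and mean punctum brightness divided by that of the cell's remaining cytoplasm. Track punctum-free cells, which have zero area and no ratio. Choose a dose that reproducibly lowers both curves partway.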